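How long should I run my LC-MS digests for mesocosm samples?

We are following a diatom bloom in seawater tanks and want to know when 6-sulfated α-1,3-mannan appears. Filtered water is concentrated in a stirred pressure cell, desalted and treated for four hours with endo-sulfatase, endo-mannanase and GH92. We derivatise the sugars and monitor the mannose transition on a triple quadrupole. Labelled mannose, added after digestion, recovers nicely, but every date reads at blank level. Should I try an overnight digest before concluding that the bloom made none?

Your internal standard goes in after digestion, so it says nothing about whether the enzymes worked. They can fail outright on exudate that has only been concentrated and desalted, because the membrane retains other polymers too. No detector can see a product that was never released, and a longer incubation is no dependable fix. Treat every date as inconclusive and proceed as follows.

First, and most importantly, put the filtered water through anion exchange before digestion. About 200 mL can be enough for a productive culture, though tanks may need more. Starting conditions are a 1.35 M NaCl wash and a 2.5 M elution. With a mixed community, collect salt steps, acid-hydrolyse aliquots to identify the mannose-rich ones, and desalt those.

Second, incubate with an excess of the three enzymes, at 0.01–0.1 mg/mL, in pH 7.5 buffer containing 10 mM MOPS, 0.5 M NaCl and sea salts to provide calcium. Run an undigested aliquot in parallel.

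Third, add an exo-acting mannose-6-sulfate sulfatase before derivatising. Your present cocktail mostly stops at mannose-6-sulfate, which your mannose transition will miss even when digestion succeeds.

Fourth, subtract the undigested signal and calibrate with pure mannan given the same four-enzyme treatment. Determine column recovery using a known load, which should be roughly 80%. Divide the mannan mass in the eluate by both the recovered fraction and the water volume.

Fifth, add pure mannan before digestion to each purified negative and to plain buffer. A weaker increase in the sample means it needs more cleanup. Matching increases justify "not detected," although other kinds of mannan could still be present.

Support for the inhibition is sparse, and sulfated fucans are only a suspected cause. Quantification in mixed blooms also needs your own validation. Spiking one of your existing concentrates will show whether it interferes.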